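Hold one part of a model at the wrong value, and the adjustable parts will bend to make up for it. Chemists measuring binding by magnetic resonance often assume that a protein's signal fades equally fast with or without its partner attached. If the bound form fades faster, the software compensates by counting less of it. The fit looks good, but the binding appears too weak.

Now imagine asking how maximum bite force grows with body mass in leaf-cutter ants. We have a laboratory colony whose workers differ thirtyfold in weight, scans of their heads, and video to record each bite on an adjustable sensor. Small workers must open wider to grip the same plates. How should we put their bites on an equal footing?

Here the inviting assumption is that all jaws work best at one angle, much as both protein forms supposedly fade at one rate. The scaling slope would take up the error, and could understate the benefit of being large.

That is because the best angle may itself depend on size. Limited evidence, from one species, puts it near 65° for the smallest workers and 50° for the largest, so the ants gaping widest may need the least compensation. Test each size class at several plate spacings, locate its own optimum, and correct its bites to that peak before fitting the slope.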